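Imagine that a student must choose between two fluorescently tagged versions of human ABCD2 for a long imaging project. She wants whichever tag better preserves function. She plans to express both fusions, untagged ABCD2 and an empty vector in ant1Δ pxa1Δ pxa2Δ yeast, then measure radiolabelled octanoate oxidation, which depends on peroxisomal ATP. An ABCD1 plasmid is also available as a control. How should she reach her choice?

Most people would first grow the strains on standard oleate medium.

Question 1. Why would that fail to identify the better tag?

Untagged ABCD2 itself produces no significant rise in oxidation after this strain is grown on oleate. A harmless tag and a crippling tag would therefore both resemble empty vector, and she might throw away a good construct.

Question 2. Would a strong ABCD1 signal make those readings trustworthy?

It would not. ABCD1 more than triples oxidation on oleate, the very medium that conceals ABCD2. Its signal shows that the assay works, but the reference she needs is a gain from untagged ABCD2.

Question 3. What should she do to select a fusion?

She should grow every strain, including empty vector, overnight at 28°C on 2% ethanol medium free of oleate and Tween 80, where ABCD2 does raise oxidation. Using replicate cultures, she should subtract the vector rate from each construct's rate and divide each fusion's gain by the untagged gain. She should then take forward the fusion whose ratio is closest to one.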